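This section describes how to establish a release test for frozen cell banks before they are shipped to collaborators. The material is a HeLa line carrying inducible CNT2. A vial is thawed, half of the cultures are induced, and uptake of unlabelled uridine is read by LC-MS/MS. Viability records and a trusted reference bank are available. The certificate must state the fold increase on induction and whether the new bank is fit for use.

A hurried test could condemn a healthy bank as leaky or poorly inducible when the assay's inhibitor is responsible. Dipyridamole, added to block ENT1 and ENT2, can raise the uninduced uridine signal severalfold. Cellular uridine is measured too, and may be unable to leave. This is an untested explanation for behaviour known from HEK293 cells with CNT3, so establish what happens in this line.

1. Start with the reference bank. Assign induced and uninduced triplicates to no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR, an ENT1 blocker) or 5 µM dipyridamole. Add matching uridine-free dishes throughout. Trusted cells let you separate inhibitor effects from bank defects.
2. Make the sodium buffer that uptake requires: 125 mM NaCl, 4.8 mM KCl, 5.6 mM glucose, 25 mM HEPES-NaOH (pH 7.4), and CaCl₂, MgSO₄ and KH₂PO₄ at 1.2 mM each.
3. Rest cultures on polyornithine-coated 60 mm dishes in 4 mL buffer at 37 °C for at least 20 minutes to equilibrate them.
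4. Exchange for 2 mL warm buffer with the appropriate inhibitor and, except in blanks, 10 µM uridine. Incubate for 10 minutes.
5. Stop uptake with four 4 mL ice-cold buffer washes, extract in 1 mL methanol, and measure uridine. Normalise to time and to protein in sister dishes.
6. Look for blanks that climb with inhibitor, which points to retained cellular uridine. Record them separately, because subtracting them leaves an erratic denominator.
7. Adopt the treatment with the highest consistent induced/uninduced ratio, even if another gives more signal. Expect NBMPR or no inhibitor to be the strongest candidates.
8. Set the release limit from known-good batches under that treatment, then test the new bank identically.
9. If recipients need transport capacity, report (induced rate − uninduced rate)/substrate concentration from the linear phase.
10. Reselect the inhibitor for any other substrate. Gemcitabine, for example, can benefit from dipyridamole.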